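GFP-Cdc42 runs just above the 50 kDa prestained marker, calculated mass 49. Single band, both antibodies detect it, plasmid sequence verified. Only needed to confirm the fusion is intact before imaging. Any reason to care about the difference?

No, that is where an intact GFP-Cdc42 should run. SDS-PAGE only estimates mass to within about 5 to 10%, and prestained markers are themselves approximate because the dye alters their migration. With a verified sequence and a single band recognised by both antibodies, you have confirmed what you needed.

The result that would matter for imaging is a free GFP band near 27 kDa, which would add diffuse fluorescence. You don't see one, so go ahead and image, favouring the dimmer cells because excess Cdc42 can alter both its localisation and cell shape.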